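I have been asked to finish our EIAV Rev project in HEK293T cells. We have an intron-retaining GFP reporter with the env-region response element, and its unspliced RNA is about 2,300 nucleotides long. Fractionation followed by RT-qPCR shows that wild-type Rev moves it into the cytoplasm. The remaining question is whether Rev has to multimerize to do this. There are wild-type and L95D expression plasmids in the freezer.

The obvious move is to transfect L95D and read lost export as dependence. But L95D also loses nuclear localization, so it would fail even if this RNA tolerated poor multimerization.

I'll fuse an SV40 nuclear localization signal (NLS) to its C-terminus, before the stop codon. That partly restores localization while leaving self-association severely impaired, so a modest drop will be ambiguous. E109K makes a useful companion because it localizes normally, although its residual self-association can hide dependence.

I'll check both by immunofluorescence and by co-immunoprecipitation of differently tagged copies. I also need a short Rev-dependent control, which should stay active, and a long one, which should suffer. Failure on both would suggest a general defect.

Then I'll titrate Rev and measure cytoplasmic, nuclear and total RNA against wild-type and no-Rev samples. I'll call our reporter dependent only if its deficit clearly exceeds the short control's. Dependence tends to grow with length, so my answer will cover this 2,300-nucleotide transcript alone.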